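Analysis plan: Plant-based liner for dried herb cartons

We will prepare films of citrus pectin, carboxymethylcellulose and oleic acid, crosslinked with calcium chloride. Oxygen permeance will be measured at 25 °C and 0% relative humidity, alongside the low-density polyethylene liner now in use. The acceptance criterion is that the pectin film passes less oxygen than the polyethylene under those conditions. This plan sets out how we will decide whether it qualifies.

The choice of crosslinking salt would matter if we needed a tighter dry oxygen barrier than chloride provides. For one citrus pectin, replacing chloride with the same number of moles of propionate or acetate lowers oxygen permeance. Because laboratories report differing outcomes, a project with that goal would verify the improvement against chloride films at its own working humidity.

Our criterion, however, is only to outperform low-density polyethylene in dry gas. The chloride film already does that by roughly a thousandfold, so a further improvement could not alter the decision. We will therefore use calcium chloride alone.

We will cast at least four independent films, inspect them for cracks and pinholes, and leak-check the cell before each run. For both materials, we will record thickness and report the mean and spread of permeance, together with permeance multiplied by thickness. Readings below the instrument's range will be reported as upper bounds.

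The pectin liner will be accepted if its permeance falls below that of the polyethylene by more than the variation between replicates.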